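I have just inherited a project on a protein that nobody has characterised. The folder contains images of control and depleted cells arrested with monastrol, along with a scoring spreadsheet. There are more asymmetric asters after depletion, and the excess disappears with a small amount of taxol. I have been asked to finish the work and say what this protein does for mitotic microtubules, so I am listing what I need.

Above all, I must measure the direction of the effect independently of these asters. My instinct is that taxol calmed overactive growth, making the protein a brake. But taking away something that helps microtubules assemble can leave the same picture. The spreadsheet only tells me that the protein matters to spindle microtubule dynamics, and ordering more siRNAs would not tell me which way.

I'll make sure the original scoring used three hours of 70 µM monastrol, with and without 2 nM taxol. Then my effort goes into regrowth. Both cultures get an hour on ice, followed by warm medium and fixation at successive times. I'll take z-stacks for prometaphase spindle volumes. If depleted cells rebuild sluggishly, the protein probably helps assembly. I mustn't skip the unwarmed coverslip, because leftover microtubules could pass for quick polymerisation.

Next I need pure protein. I'll try 1 µM with 1 mM GTP at 37 °C, picking a tubulin level within 2.5–5 µM where neither buffer nor BSA gives assembly. I'll watch absorbance at 340 nm and look for filaments under the microscope, as clumps and bundles scatter too. Flat controls can't expose an inhibitor, so I also need a run with enough tubulin to assemble unaided.

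After that, I'll ask whether it protects polymer. That means an hour of assembly with 12 µM tubulin, no taxol and a protein series reaching about 5 µM, then a 30-minute chill and cold centrifugation. I'll compare the surviving share, pellet/(pellet + supernatant), with buffer alone.

If cells and tubes tell one story, I'll report it, even against my instinct. I won't mention plus-end speed without following EB3 comets in mitotic cells, since my other readouts lump elongation together with nucleation and stability.

This worry rests on little evidence, and other groups' findings go both ways. The brake interpretation may be right here, so whoever picks up these notes should check it against the new measurements.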